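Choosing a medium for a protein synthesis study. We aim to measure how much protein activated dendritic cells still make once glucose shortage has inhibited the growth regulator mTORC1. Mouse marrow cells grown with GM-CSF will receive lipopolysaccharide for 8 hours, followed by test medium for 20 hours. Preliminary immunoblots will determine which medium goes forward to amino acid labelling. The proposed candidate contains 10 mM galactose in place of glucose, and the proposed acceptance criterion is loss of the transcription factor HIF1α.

Both the candidate and the criterion will be replaced. Galactose prevents HIF1α accumulation in these dendritic cells while leaving mTORC1 active, so it would pass our test and send the wrong cells for labelling. Reducing glucose without a substitute does inhibit their mTORC1, and also activates the energy sensor AMPK.

We will therefore screen 10, 5, 2, 1, 0.5 and 0 mM glucose in glucose-free RPMI with 10% dialysed serum, 1× MEM vitamins and 1× selenium/insulin/transferrin. Phosphorylated S6K and S6 will report mTORC1, and phosphorylated acetyl-CoA carboxylase will report AMPK. We will select the highest concentration at which cells stay viable and the mTORC1 signals approach those obtained with the inhibitor rapamycin at 20 nM.

A collaborator asks, "Can we count on this giving us the right medium?"

We can count on low glucose inhibiting mTORC1 in this system, but the usable concentration has to come from our own blots and viability counts. We will run those first, then label cells at the selected concentration alongside the 10 mM and rapamycin controls.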